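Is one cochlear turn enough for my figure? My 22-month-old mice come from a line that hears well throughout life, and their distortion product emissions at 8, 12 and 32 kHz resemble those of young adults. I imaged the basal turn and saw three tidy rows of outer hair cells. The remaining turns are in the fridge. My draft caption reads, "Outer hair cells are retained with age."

Your only image comes from the base, yet well-hearing mice can lose apical cells first. Good emissions at 8 and 12 kHz cannot fill that gap, because amplitudes can hold with something like half to three quarters of local outer hair cells missing. How widely that applies across strains is uncertain, so examine your stored turns.

Label them with phalloidin and a hair cell marker, then count outer hair cells per 100 micrometers at each tested place. Divide by the mean for young mice of your line at that position and multiply by 100. Write your caption from those percentages.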